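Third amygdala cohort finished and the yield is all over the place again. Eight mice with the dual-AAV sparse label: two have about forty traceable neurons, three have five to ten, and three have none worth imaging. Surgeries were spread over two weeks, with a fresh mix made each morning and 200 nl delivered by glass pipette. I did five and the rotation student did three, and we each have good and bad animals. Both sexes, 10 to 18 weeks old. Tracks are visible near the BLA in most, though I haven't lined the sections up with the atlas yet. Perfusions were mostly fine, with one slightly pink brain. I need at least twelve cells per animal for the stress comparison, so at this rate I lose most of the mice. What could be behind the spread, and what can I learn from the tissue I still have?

Placement and delivery are my first suspects, followed by the daily mixes. Surgeon and one pink brain are unlikely to explain this spread.

1. Register the sections to the atlas and plot pipette tips against yield, since a nearby track can still miss the BLA. Labelled cells in neighbouring structures or up the track suggest a miss or reflux. Check whether misses follow age or weight, then narrow the age range, level the skull carefully and verify coordinates with dye.

2. Sort yields by surgery day. Good and bad days implicate the mix, because tiny volumes of driver virus pipette poorly. Make one batch by serial dilution, transferring at least 2 µl, and freeze single-use aliquots in low-binding tubes.

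3. An accurate track with no label suggests a clog, especially if that day's other mouse worked. Watch the meniscus, inject at about 50 nl/min and wait ten minutes before withdrawing.

Immunostain the poor brains for the reporter, which may rescue dim cells. Also count all labelled somata, because low yield can mean crowded or truncated cells.

Next time, include a constitutive marker in another colour and inject bilaterally. If well-placed injections still fall short, pilot two to three times more driver. If yours is a Flpe Supernova system, keep the reporter concentrated, since activation falls steeply with fewer viral genomes per cell. Balance stress groups across days and surgeons, and consider a mixed model before discarding mice with five to ten cells.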